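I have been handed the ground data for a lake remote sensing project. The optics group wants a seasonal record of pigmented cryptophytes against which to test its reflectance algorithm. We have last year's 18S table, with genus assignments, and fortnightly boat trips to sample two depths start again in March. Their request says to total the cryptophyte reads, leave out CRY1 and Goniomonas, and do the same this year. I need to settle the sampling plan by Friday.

The sensor responds to pigment, and a genus name cannot promise me pigment. Even with those two groups gone, abundant cryptophytes without plastids may be sitting under names like Cryptomonas or Teleaulax. I could hand over a peak that no sensor could see. My reference curve therefore has to come from cells scored for plastids, and that work goes into the budget first.

1. With every DNA sample, I will keep one aliquot in Lugol's solution. I will fix another with Lugol, formaldehyde and thiosulfate, collect it on a 0.8 µm filter within 24 hours, and freeze it.

2. I will count and measure chloroplast-bearing cryptophytes in settling chambers. Biovolume is concentration times mean cell volume, summed across taxa.

3. I will run CARD-FISH (fluorescence in situ hybridization with signal amplification) with the general probe CryptoB and, separately, a CRY1 probe. After DAPI staining, I will score every positive cell for chloroplast autofluorescence. I must check probe specificity and confirm that known phototrophs still glow after processing.

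4. Plastidic positives divided by all DAPI-stained eukaryotes, times eukaryotes per milliliter, gives their concentration. Repeating this for aplastidic cells and subtracting CRY1 estimates the heterotrophs that excluding CRY1 misses.

5. I will deliver plastidic counts or biovolume for each depth, with aplastidic cells and reads drawn separately.

6. I will compare peak dates and heights with extracted pigments, preferably cryptophyte-specific ones. An unmatched read peak suggests heterotrophs, although gene copy number and shifts in other taxa could contribute.

I cannot rescue last year with a constant factor, since the plastidic share varies. Unless archived samples or counts turn up, I will label it as combined plastidic and aplastidic 18S relative abundance.

The evidence here is thin, and the hidden cells' identity is inferred. If my counts show they are rare all season, filtered reads may suffice for this lake.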